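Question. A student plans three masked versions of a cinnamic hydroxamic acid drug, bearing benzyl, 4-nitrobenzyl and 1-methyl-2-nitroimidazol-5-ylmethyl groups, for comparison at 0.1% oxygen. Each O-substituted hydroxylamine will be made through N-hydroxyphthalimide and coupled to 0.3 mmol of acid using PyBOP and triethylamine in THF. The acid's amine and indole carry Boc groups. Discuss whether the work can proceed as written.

Model answer. One method is being applied across a series as though its building blocks were interchangeable. Compounds with the same reactive group can nevertheless differ greatly in stability, so a uniform plan may fail for a single member.

The benzyl and nitrobenzyl reagents couple in about 60–90% yield. The nitroimidazolylmethyl hydroxylamine, however, decomposes. This is an empirical fact with no established mechanism or rate, and quick handling is no assured cure. The student would probably lose that compound from the comparison and might wrongly judge it inaccessible.

The first two couplings can proceed, but the third compound should be made by alkylating the protected hydroxamic acid. Prepare this using carbonyldiimidazole (1.5 equivalents), followed by hydroxylamine hydrochloride (2 equivalents). Deprotonate it with sodium hydride in dry DMF at −5 °C, add the chloromethyl nitroimidazole with the precautions due a potent alkylator, and stir for 18 hours at room temperature. Use a small, unheated batch because of the runaway hazard, begin with 1.0–1.1 equivalents each of base and chloride, and expect 70–85% of the O-alkyl product.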